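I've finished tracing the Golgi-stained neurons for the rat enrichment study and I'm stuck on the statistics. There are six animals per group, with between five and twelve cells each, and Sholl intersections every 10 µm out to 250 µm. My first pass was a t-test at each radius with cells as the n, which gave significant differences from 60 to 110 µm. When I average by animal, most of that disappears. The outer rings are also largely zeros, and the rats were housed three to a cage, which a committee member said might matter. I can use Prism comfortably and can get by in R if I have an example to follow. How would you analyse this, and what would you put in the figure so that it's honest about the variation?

Use a mixed model, because treating cells as independent inflated your significance.

1. Sum each cell's intersections as your primary outcome, which sidesteps the outer zeros.
2. With lmerTest in R, fit `lmer(total ~ group + (1|cage) + (1|rat), data = d)` using unique IDs, and report the difference with its confidence interval. Prism's nested t-test is similar but ignores cage.
3. Keep the radius profile descriptive, without singling out 60 to 110 µm.

Your committee member is right. Enrichment is applied by cage, so you have only two independent units per group. Call the result preliminary, even if estimated cage variance is zero.

Plot each rat's Sholl curve faintly behind the group means. Alongside, show cell totals as small dots and rat means as large symbols, shaped by cage.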